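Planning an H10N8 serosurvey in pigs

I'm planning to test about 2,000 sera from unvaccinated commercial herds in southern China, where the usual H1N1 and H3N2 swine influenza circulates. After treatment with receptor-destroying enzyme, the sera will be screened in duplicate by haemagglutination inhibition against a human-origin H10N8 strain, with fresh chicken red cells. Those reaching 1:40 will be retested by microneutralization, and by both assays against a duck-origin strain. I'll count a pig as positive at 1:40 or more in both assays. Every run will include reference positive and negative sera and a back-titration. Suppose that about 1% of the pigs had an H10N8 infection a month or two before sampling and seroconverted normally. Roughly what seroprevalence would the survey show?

One percent of 2,000 pigs is about 20 animals, and sampling one or two months after infection should find their antibodies near peak levels. The question is whether the assays would lose many of these or add false positives.

Antibodies to circulating H1N1 and H3N2 viruses could matter, since even a 1% false-positive rate would double the estimate. However, haemagglutination inhibition mainly detects antibodies to the haemagglutinin head, which is very different in H10, and the N8 neuraminidase is also of a different subtype. Receptor-destroying enzyme removes most nonspecific inhibitors, and requiring neutralization as well should leave very few false positives.

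Sensitivity deserves more thought, because a serum missed by the screen never reaches confirmation. Chicken cells can give lower inhibition titres than horse cells with avian-type viruses, and pig sera can contain agglutinins that mask inhibition unless adsorbed out. To erase the signal, these effects would have to push most recent seroconverters below 1:40. With normal seroconversion and a matching antigen, losing some borderline sera is more plausible, and serum-only wells would expose troublesome agglutinins. The human-origin strain is itself an avian-derived virus, so its origin does not imply a serious antigenic mismatch.

The survey should therefore show roughly 1%, probably a little less because both thresholds must be met. A rough expectation is 15 to 20 confirmed pigs. Finding 20 would give a 95% interval of about 0.6% to 1.5%, which would be wider if the infections clustered in a few herds.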